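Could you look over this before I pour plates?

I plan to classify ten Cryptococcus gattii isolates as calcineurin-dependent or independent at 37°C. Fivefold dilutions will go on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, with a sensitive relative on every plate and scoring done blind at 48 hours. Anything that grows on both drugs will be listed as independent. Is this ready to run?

Your rule counts agreement as confirmation, which works only if the tests can't be fooled by the same thing. Mouse geneticists can certify a gene replacement by both blotting and sequencing while missing an extra normal copy, because the untouched chromosome masks it in both assays.

In your case, an isolate that admitted little drug or pumped it out might keep calcineurin active on both plates. Those explanations are untested, but your sensitive control cannot exclude them, since it reports only on its own cells. Dependent isolates could land in the wrong column.

Run the plates, but label the survivors "drug-tolerant", and expect deletion to damage them more. For each, and for the sensitive relative, obtain two independent catalytic-subunit deletions, ideally complemented at the native locus. Compare untreated mutants with untreated parents at 24°C and 37°C. Then repeat in triplicate shaken cultures for up to 96 hours, because mutants that look comparatively healthy on agar may lose that edge in liquid.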